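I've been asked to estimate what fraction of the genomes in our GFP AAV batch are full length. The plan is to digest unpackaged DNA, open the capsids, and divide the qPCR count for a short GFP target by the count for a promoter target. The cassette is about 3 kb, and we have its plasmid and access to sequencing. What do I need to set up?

Each count comes from molecules that are continuous between two primers. A genome truncated beyond both targets therefore looks complete, and truncation points can vary. I need overlapping amplicons across the cassette, each with its own standard curve, and any repeatable drop against the reference counts as disruption. Different molecules may lack different regions, so even the lowest ratio could overstate the full-length fraction. HPV's 0.9 cutoff may not suit AAV either. I'll build the tiled panel, set its baseline on intact plasmid, and check it against sequenced breakpoints before quoting a percentage.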